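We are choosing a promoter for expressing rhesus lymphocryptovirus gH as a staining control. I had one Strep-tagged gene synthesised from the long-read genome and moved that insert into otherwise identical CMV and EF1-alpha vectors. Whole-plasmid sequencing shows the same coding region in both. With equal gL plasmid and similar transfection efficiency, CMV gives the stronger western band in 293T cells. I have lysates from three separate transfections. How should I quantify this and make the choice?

You can treat this as an ordinary promoter comparison. Reference errors confound expression when the constructs encode different proteins and one was copied from a faulty record. The RefSeq version of your protein is such a case: an apparent assembly mistake near position 614 leaves it full length but short of a cysteine, and it expresses very poorly. Comparing homologues therefore calls for checking each residue against independent sequence.

Your two plasmids carry the same insert, taken from the resequenced genome. No difference in protein sequence exists to explain the gap between them.

1. Measure total protein in each lysate and prepare twofold dilutions from equal starting amounts.
2. Run each transfection's CMV and EF1-alpha samples on the same gel.
3. Stain the membrane for total protein, then detect the Strep tag without saturating the bands.
4. Divide each band by its lane's total protein signal, and calculate the CMV to EF1-alpha ratio for each transfection.

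If CMV is consistently higher and the cells look healthy, use it for your staining control.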